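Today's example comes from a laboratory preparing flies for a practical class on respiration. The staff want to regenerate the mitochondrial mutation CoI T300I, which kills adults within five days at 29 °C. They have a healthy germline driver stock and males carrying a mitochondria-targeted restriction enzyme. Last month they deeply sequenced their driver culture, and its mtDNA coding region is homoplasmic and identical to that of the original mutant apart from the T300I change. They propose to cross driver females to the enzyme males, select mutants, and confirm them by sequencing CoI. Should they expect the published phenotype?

Yes, they should. Recall when a remade mitochondrial allele can disappoint you. It happens when the new mother supplies a different mitochondrial genome from the one in which the phenotype was described. T300I needs leucine at residue 109 of CoIII to be lethal in the heat, and the proline carried by most stocks rescues it. An unexamined donor is therefore a poor bet.

But look at what these people already know. Their own culture matches the original mutant throughout the coding region, apart from the mutation they intend to make. That includes CoIII, so the leucine is there, and their cross uses that culture as the mother. They have no reason to search for another donor or map a modifier. Their plan is right, and it runs as follows.

First, they collect virgin driver females and mate them to the enzyme males. The fathers' mitochondrial type is irrelevant, because it is not passed on.

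Second, they breed from daughters carrying both transgenes. The enzyme cuts mtDNA in the germline, so most of these females are sterile, and the rare offspring tend to carry genomes that have lost the cutting site. The staff should set up plenty of females.

Third, they found separate lines from female escapers, keep them at a permissive temperature, and sequence CoI. More than one change can destroy a restriction site, so they must pick out the lines with T300I and confirm that it is homoplasmic.

Fourth, they keep the driver lineage, or a silent mutant from the same selection, as a control. They backcross mutant and control females to the same male stock, removing the transgenes along the way.

Finally, they try a few vials at 29 °C, as you would before any class. They should expect the mutant adults to die within about five days while the controls live, and they can draft the timetable on that basis.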